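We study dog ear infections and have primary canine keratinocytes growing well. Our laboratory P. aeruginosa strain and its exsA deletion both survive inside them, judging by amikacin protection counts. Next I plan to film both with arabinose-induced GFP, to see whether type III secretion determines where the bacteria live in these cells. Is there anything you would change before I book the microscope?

Yes, switch wild type to GFP driven by a type III secretion promoter. Keep arabinose induction for the exsA deletion, which cannot activate that reporter. Inducing GFP can reduce secretion and cytoplasmic spread, pushing wild type toward the mutant's vacuolar pattern and hiding the difference you want. The reporter misses bacteria with secretion switched off, so it undercounts vacuolar residents, and your conclusions will cover only expressing bacteria. Evidence is limited to one background and construct, so first compare wild-type spread under both labels in your keratinocytes, and check secretion on a gel.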